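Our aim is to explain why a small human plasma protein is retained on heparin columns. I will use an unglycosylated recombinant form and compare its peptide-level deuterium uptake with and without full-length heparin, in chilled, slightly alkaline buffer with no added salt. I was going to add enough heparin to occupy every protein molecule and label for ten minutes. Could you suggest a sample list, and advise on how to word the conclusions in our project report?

Saturating with ligand is standard practice, but here it can erase the contrast you need. With a small protein in low salt, even equimolar heparin can give apparent protection across the whole molecule while spectra and coverage collapse. Begin with five proteins per chain, where you can expect more localized protection and better coverage than at two. Other labs' results are not uniform, so build the comparison into your design.

First, work out each dose as heparin (mg/mL) = protein (µM) × average chain mass (kDa) / (1000 × R), where R is the number of proteins per chain. Prepare R values of 5, 2 and 1, plus protein alone. Make a fifth sample that meets the 1:1 dose of heparin only in the acid quench.

Next, add a 30-second labeling time, since protection at 5:1 shows early. Run replicates and compare coverage and uptake across all five conditions. If the quench-only sample worsens, see whether taking heparin out before digestion helps. If nothing is protected, look for a size-exclusion shift in the labeling buffer, and raise the heparin once binding is confirmed.

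In the report, provided your data bear it out, you can safely write that particular regions are protected at 5:1 and are candidates for the surface that holds the protein on the column. You can likewise describe any spread of protection or loss of peptides at higher doses. A degraded quench control would justify saying that heparin interferes after labeling. It is also reasonable to write that each chain probably binds several proteins.

It would go too far to state that blanket protection proves aggregation or an enlarged contact surface. Nor should you call 5:1 the binding stoichiometry or the optimum, or claim that the map holds in plasma, where salt weakens electrostatic binding.

Report the 1:1 map if it is localized and well covered. If it is not, take 5:1 at 30 seconds as your main condition and show the titration beside it.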